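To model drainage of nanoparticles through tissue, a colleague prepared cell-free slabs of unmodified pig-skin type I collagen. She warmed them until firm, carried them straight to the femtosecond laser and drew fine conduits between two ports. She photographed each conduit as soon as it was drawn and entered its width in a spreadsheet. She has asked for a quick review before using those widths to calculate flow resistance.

Setting, writing and measuring in one sitting is the natural routine, but it assumes that a firm gel can hold a lumen. Each conduit is opened by a laser-generated bubble. Newly gelled collagen tends to close when that bubble goes, probably because it is not yet sufficiently crosslinked. Gas can linger for up to two hours, so her spreadsheet may describe conduits that no longer exist.

She should make new slabs and store them hydrated for about 24 hours before writing, with the dose calibrated on equally old material. Widths should come from confocal reflectance cross-sections taken after the gas has left. Only conduits that carry roughly 0.5 µm fluorescent beads from port to port belong in the resistance calculation.

One day is a starting point here, because its support is qualitative and comes from rat-tail collagen at 4 mg/ml. Pig collagen may differ. She can settle the matter by drawing identical conduits in slabs of several ages and adopting the earliest age that reliably gives open, perfusable lumens.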